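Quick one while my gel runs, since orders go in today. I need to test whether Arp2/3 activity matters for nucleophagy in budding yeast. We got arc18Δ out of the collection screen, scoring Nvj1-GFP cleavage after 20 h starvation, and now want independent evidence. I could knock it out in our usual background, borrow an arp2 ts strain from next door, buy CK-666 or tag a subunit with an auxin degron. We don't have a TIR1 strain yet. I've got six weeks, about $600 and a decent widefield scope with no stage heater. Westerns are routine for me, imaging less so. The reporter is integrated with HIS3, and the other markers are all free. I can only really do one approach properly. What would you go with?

I'd order CK-666, plus its inactive analog CK-689 if the budget allows. It works in your existing reporter strain, reads out by Western and tests Arp2/3 activity acutely. About 25 mg is plenty for small cultures.

Make a 50 mM stock in DMSO and start with 250 µM, added 90 minutes before starvation and kept in the starvation medium, with matched DMSO and an atg1Δ control. Plan on a shorter assay than your screen, because Arp2/3 inhibition can kill cells during overnight rapamycin treatment and may do so in starvation, mimicking a defect. In week one, sample at 0, 4, 8 and 20 h, check viability with propidium iodide, and quantify free GFP as a fraction of total GFP. Use the earliest time with solid control cleavage. If cells die before then, try the milder myo5Δ at 20 h, though that tests Arp2/3 only indirectly.

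Confirm that the drug works by fixing cells and staining with fluorescent phalloidin, so add that to today's order. Actin patches should largely disappear while cables remain, which your widefield can show without a heater. Check late samples too, and redose if patches return. Run GFP-Atg8 cleavage alongside to distinguish a nucleophagy defect from a general autophagy or vacuolar problem, then spend the remaining weeks on three biological replicates.

If inhibition is incomplete, fall back on the arp2 ts strain with a matched wild type, bearing in mind that heat itself affects starvation. A fresh knockout could be much sicker than the collection's arc18Δ, which may carry a suppressor, and building and validating a degron would consume most of your six weeks.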